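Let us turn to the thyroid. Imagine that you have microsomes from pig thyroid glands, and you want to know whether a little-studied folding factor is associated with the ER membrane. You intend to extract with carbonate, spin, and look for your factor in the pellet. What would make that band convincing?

Blot the washed pellet beside unextracted microsomes for calnexin, protein disulfide isomerase and thyroglobulin, your abundant cargo. Why? In rat mammary organelles, carbonate leaves some luminal casein that can even float with membranes. Thyroid may differ, so look.

If calnexin stays and both soluble proteins vanish, keep carbonate. Otherwise, the mammary buffer is worth trying, though its advantage here is unknown: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Then accept association only with that same marker pattern and flotation of your factor.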